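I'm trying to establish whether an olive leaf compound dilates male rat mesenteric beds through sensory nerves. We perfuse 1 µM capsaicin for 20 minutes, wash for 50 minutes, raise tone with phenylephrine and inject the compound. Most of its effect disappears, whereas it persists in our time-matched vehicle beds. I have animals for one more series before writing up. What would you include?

Most people would first show that acetylcholine still relaxes the bed, but that would give false reassurance. Calcitonin gene-related peptide (CGRP) released by capsaicin can leave almost no stimulated nitric oxide (NO) production by your dosing time. Prostanoids and hyperpolarization sustain acetylcholine relaxation anyway.

Test NO separately in companion beds, before treatment and at 50 minutes, keeping your vehicle controls. Start 10 µM indomethacin 15 minutes beforehand and maintain it, contract with 70 mM KCl replacing equimolar sodium, and apply 100 nM acetylcholine for one minute. Indomethacin is essential, because potassium alone leaves prostanoids working. Follow with 300 nM SNAP for two minutes. Weak acetylcholine relaxation with normal SNAP relaxation indicates an endothelial deficit.

Next, test your compound at matched phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. A vehicle-minus-capsaicin difference that survives both inhibitors supports nerves. Its disappearance could mean NO loss, or nerves acting through NO. Finally, seek corroboration with 300 nM CGRP(8–37) in beds never exposed to capsaicin.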